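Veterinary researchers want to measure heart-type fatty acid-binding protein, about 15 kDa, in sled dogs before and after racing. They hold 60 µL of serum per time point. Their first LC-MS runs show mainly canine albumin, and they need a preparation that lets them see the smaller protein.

A quick precipitation from buffered serum could understate the marker by sending it into the pellet. The remedy follows from two solubility limits.

Let A be the acetonitrile fraction that clears abundant proteins, and T the fraction where the marker starts precipitating. Separation requires A ≤ f < T. Abundant proteins precipitate over roughly 0.50–0.60, so A is about 0.60 and f = 0.50 falls short. Added salt lowers T, and once T reaches A, no fraction works. Hence the diluent should be pure water. Urea may raise A, and acetonitrile already provides partial unfolding, so omit it.

With aqueous volume V and solvent volume S, f = S/(V + S), giving S = Vf/(1 − f). Thus 60 µL of serum plus 60 µL of water needs 180 µL of acetonitrile. Mix, sonicate, centrifuge and dry the supernatant.

The shift in T is known only qualitatively, and canine proteins may differ. Locate both limits by testing 45–70%, following albumin by gel and the marker by immunoblot in both fractions.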